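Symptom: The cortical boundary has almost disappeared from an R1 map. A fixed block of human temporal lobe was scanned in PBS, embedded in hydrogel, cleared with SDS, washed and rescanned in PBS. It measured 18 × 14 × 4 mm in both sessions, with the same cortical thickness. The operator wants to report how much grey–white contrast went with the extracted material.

Faded contrast can mislead when clearing leaves a block swollen, because the added water dilutes whatever remains. Such a block needs another scan after shrinking in 47.5% 2,2′-thiodiethanol. This one kept its dimensions and cortical thickness, so the existing scans already match in both volume and buffer.

Action: Take C as white matter R1 minus grey matter R1, and report 1 − C(cleared)/C(baseline). Describe this as the fraction of contrast removed by clearing. Before crediting it to lipids alone, check adjacent tissue for iron loss and leftover lipid.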